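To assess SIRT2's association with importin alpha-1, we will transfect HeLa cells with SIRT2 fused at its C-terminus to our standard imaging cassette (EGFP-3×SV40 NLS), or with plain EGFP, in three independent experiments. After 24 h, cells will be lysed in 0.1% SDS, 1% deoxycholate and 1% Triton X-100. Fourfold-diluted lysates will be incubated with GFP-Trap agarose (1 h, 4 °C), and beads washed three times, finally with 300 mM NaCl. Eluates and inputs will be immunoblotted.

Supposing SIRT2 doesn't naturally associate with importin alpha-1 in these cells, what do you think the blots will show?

Importin alpha-1 will probably appear in the SIRT2 fusion eluates in all three experiments, with little or none in the EGFP eluates and similar amounts in the inputs. This would be a false positive for SIRT2.

The SV40 NLS is a classical, high-affinity importin alpha ligand, and the fusion carries three copies that the control lacks. The detergents are unlikely to prevent binding, because complexes can re-form after dilution, and a brief 300 mM salt wash is unlikely to strip it all away.

Use SIRT2-EGFP without the NLS against plain EGFP, and include EGFP-3×NLS alone to show what the cassette pulls down.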